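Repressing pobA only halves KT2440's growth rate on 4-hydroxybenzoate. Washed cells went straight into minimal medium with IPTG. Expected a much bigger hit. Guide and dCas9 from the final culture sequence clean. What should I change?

Try adding IPTG later, in early exponential growth on 4-hydroxybenzoate, with at least three doublings left to dilute existing PobA. Inducing during lag can weaken the effect, possibly because weakly repressed cells take over without any mutation. This may not hold for pobA, so run your current protocol and a nontargeting control alongside, comparing minimum growth rates over short windows before substrate runs low.

Alternatively, grow cells with IPTG on succinate or glucose for six to eight doublings, then wash and inoculate 4-hydroxybenzoate medium at OD600 0.01, keeping IPTG present.

If the rate stays at half over several doublings, repression is probably incomplete. Check pobA by RT-qPCR, raise IPTG to 1 mM if you use less, and try two or three guides against the promoter or the nontemplate strand early in the gene, singly and paired.

If the transcript is already strongly reduced, the remaining PobA may simply carry enough flux. In that case, delete pobA to get a clean growth block.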